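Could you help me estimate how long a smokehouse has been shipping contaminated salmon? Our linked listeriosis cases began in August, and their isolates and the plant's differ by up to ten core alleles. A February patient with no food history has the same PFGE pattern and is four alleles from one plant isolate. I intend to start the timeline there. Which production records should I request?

Counting everyone within seven alleles is customary, but another producer's isolate can be closer to your plant's isolates than they are to each other. UPGMA can make the same mistake, and your February start depends on that single assignment.

Build a neighbor-joining tree from combined assembly-based and assembly-free calls, including unrelated PFGE matches, and root it on an outgroup. See whether February's isolate falls inside the smokehouse clade, then confirm with whole-genome SNPs. If it belongs, request records covering that patient's exposure period. Otherwise, anchor the timeline on the August cases' exposures.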